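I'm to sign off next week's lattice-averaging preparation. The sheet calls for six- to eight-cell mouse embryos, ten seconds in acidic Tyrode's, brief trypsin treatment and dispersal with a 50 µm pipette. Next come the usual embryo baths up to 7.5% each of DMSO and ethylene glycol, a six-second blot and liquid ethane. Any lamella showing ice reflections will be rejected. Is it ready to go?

Reading it in order, I see that the specimen changes size halfway down the page and the later steps take no notice. The only quality test also looks for underdosing alone. That combination lets an overgenerous treatment survive indefinitely, because every run seems to confirm it while the harm lands on something nobody is scoring.

The baths suit an 80 µm embryo. What enters them is a 35 µm cell, probably much quicker to cool. The unscored quantity is contrast between protein and solvent, which cryoprotectant reduces and alignment relies on. We could reject no lamellae at all and still collect poorer data than these cells can give. I won't promise a particular gain in resolution, as the contribution of dose alone hasn't been isolated.

I'm returning the sheet with the baths changed. Isolated blastomeres of this stage vitrify reliably in 2.33% of each agent, so it currently specifies about three times too much. The new version will read 3 minutes in KSOM with 1.75% of each, then 3 minutes with 2.33%. The second bath is essential, since 1.75% won't fully vitrify them, and cells must lie well apart. Our first session will include grids above and below 2.33%, and I'll approve the lowest concentration that keeps giving vitreous lamellae.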